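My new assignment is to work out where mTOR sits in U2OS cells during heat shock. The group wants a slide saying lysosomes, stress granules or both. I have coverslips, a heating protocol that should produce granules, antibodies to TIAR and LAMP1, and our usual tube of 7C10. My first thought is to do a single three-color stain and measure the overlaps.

What would dark granules mean in that stain, though? In HeLa cells given arsenite, 7C10 puts mTOR on late endosomes and lysosomes, and another mTOR antibody puts it in stress granules. I can't assume that carries over to heated U2OS cells, but I also can't answer "lysosomes only" from 7C10.

Why would two antibodies disagree? Perhaps different parts of mTOR are exposed in the two places, although binding to some other granule protein isn't ruled out. I don't need to settle that to plan the staining, since under either explanation one antibody's silence would not prove absence.

So I need an antibody with reported granule staining, probably Santa Cruz sc-1549-R. I'll heat and fix sister coverslips together and first check by TIAR that granules form, since otherwise there is no granule pool to miss. Every coverslip gets both markers and just one of the two rabbit mTOR antibodies. If my answer comes to rest on granule staining, I'll add an mTOR knockdown. The slide will show the two stains side by side, each under its antibody's name.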